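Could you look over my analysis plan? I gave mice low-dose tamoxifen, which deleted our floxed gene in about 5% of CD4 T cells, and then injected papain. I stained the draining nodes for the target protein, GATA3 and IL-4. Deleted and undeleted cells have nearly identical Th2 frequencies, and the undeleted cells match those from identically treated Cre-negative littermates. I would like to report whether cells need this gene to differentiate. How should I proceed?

Go ahead with the within-mouse comparison. It becomes misleading when widespread deletion removes so many IL-4 producers that intact cells fail too. Here, 95% of cells are intact and respond normally, so the inducing signal is available and mixed chimeras are unnecessary.

Calculate the GATA3+ IL-4+ frequency for deleted and undeleted cells in each mouse, run a paired test, and report the difference with its confidence interval. If that interval excludes a meaningful deficit, conclude that the gene has no appreciable cell-intrinsic role in Th2 differentiation under this challenge.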